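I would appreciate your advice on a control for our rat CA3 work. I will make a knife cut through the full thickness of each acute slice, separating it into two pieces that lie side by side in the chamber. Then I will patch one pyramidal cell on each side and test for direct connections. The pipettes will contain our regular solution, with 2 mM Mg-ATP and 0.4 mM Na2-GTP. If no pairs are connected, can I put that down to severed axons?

Yes, you can. The internal solution becomes a concern when you count connections between rat CA3 pyramidal cells whose axons could still reach each other. In that case, ATP and GTP hide most of the connections, giving a detection rate below 1% where about 4% would be seen without them. Blaming the low yield on slicing would then be premature.

Your two cells, however, lie on opposite sides of a cut that goes all the way through the tissue. No axon can cross it, whatever is in the pipettes. Removing the nucleotides could not uncover a direct connection, and a comparison of solutions would spend hundreds of pairs on a question that the knife has already settled.

Run the control as you describe it. Confirm under the microscope that the pieces are fully separated, establish both recordings, evoke spikes in each cell in turn, and average the partner's trace. Report the number of pairs tested and the solution used, and limit the statement to pairs spanning the cut. Keep your regular internal solution and attribute the absence of those connections to the transection.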